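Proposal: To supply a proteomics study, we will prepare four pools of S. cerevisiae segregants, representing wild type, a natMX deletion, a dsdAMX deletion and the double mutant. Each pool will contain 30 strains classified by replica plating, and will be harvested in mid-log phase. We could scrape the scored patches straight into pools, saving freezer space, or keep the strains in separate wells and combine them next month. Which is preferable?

Review: Pooling is an irreversible step, and here it rests on one indirect classification. Once items are mixed, a wrongly sorted member can't be taken out, and its properties are credited to the group. A sorting test therefore has to be right for each member, and not just yield believable totals.

Your sorting test for one deletion is D-serine resistance. Any noncarrier scored as resistant would bring the supposedly missing protein into a mutant pool, and any overlooked carrier would contaminate its comparison pool. Real differences in abundance would tend to look smaller, and some might be missed.

Keep the strains separate, and use the month to verify them. Although the evidence is limited and there is no established explanation, dsdAMX plate calls can be wrong much more often than those for markers such as natMX. Well-behaved control strains and four equal classes would not exclude this.

Run colony PCR on all 120 stocks, including those called sensitive. Combine one flanking primer with one inside the cassette and one inside the native gene, so that each allele has its own product size. Repeat blank reactions, and restreak and check ploidy if both bands appear. Check the natMX locus in about 30 strains drawn from all four classes, and in everyone if errors are confirmed. Pool only strains whose genotypes are resolved.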